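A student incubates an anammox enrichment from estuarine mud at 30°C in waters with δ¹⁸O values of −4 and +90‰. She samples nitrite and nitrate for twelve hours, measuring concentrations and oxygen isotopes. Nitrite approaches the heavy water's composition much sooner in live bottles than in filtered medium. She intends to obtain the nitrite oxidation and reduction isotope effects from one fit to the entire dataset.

Question 1. What could a quick answer from that single fit get wrong?

It could pass off model error as fractionation. Her cells speed up oxygen exchange between nitrite and water. Heavy water enlarges any mistake in that term, and the isotope effects compensate. Forcing both waters to share values conceals their disagreement, even with a good fit.

Question 2. How can she expose the problem?

She should divide each biomass batch among unlabelled, +25, +55 and +110‰ waters, in triplicate, and fit the bottles one at a time. Exchange enters as k(δwater + εeq − δnitrite), with εeq near 12‰ and k equal to the measured abiotic rate plus a fitted biological rate. She then plots all parameters against δwater, including the nitrate term E = ⅔εoxidation + ⅓εwater, where εwater describes water incorporation. Although better constrained than its parts, E can drift too. Only an absence of trends justifies pooling.

Question 3. What if the estimates do drift?

She should refit with k held at successive common values and report whatever drift remains as model uncertainty. Missed exchange is the likely cause, but this is unconfirmed. Near-natural water gives reasonable working values for field use, provided she tests sensitivity to the full range.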